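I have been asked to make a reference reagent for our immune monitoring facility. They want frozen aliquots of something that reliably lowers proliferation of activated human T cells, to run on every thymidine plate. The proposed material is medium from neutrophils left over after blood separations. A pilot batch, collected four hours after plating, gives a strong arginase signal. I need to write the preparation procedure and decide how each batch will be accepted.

My first thought was to accept batches on arginase activity, but that could pass a reagent that does the opposite of its job. Four hours is ample for neutrophils to release their small T cell stimulant, which appears in minutes. Arginine depletion takes two to three days to outweigh it. The pilot will probably raise counts, however active its enzyme looks.

The crucial specification is therefore time before harvest. I will start with 72 hours at 2.5 million cells/ml, using 150 µM arginine and dialyzed serum. A sparse culture might never become suppressive. Since the timing has little independent confirmation, I will also sample at 30 minutes, 24 hours and 48 hours, with parallel cultures containing 1 mM nor-NOHA throughout.

For acceptance, I will activate T cells in each batch for 48 hours, label for 16, and divide counts by the same donor's activated medium control. I want a ratio near that of arginine-free medium, with rescue by 1,000 µM arginine. I will record residual arginine too, without treating it as a sharp cutoff, and retest a thawed aliquot.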